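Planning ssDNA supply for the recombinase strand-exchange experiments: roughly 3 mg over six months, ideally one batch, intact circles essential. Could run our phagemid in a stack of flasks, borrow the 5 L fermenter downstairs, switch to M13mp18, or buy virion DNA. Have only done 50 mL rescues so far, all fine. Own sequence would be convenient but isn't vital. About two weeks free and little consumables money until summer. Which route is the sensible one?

I'd switch to M13mp18 and grow one 2 L batch in flasks. It usually gives several milligrams per litre, has no helper DNA to confuse the gels, and its replicative form supplies the matching duplex. Buying 3 mg is too expensive, and learning the fermenter could take the whole fortnight.

In week one I'll borrow a stock, pick a fresh plaque on an F′ host and run a 50 mL pilot to confirm the volume needed. Week two is for the batch:

- I'll grow four 500 mL cultures in 2×YT with 5 mM MgCl2, in 2 L baffled flasks at 37 °C. I'll infect at an OD600 of about 0.4 with roughly one to ten phage per cell, and harvest five hours later, before much lysis occurs.
- After clearing twice and saving the cells for duplex DNA, I'll precipitate with 4% PEG 8000 and 0.5 M NaCl for at least an hour on ice. A second precipitation from TE cleans up the phage cheaply.
- I'll extract gently with buffered phenol until the interface is clear, follow with chloroform, and ethanol precipitate. Old, oxidised phenol can nick the circles.
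- I'll quantify at 33 µg/mL per A260 unit and check a gel against trusted circular DNA, aiming for at least 90% circles. Exonuclease I on a sample will help, since it digests linear strands and spares circles.
- Once it passes a trial strand exchange, I'll freeze 50 to 100 µg aliquots in TE at −80 °C.

The phagemid is the better choice if my own sequence becomes important, or if my 50 mL rescues already give 75 µg or more with negligible helper. At that yield, 3 L should cover me with some margin, provided aeration stays comparable. It's also my fallback if the M13 pilot disappoints. I'd add helper to each flask at its final volume, near OD600 0.6, because expanding a small infected culture can lose the yield. That doesn't hold for every system, so I'd check by comparing diluted and undiluted 50 mL rescues first. With either route, I'll keep the flasks separate until each passes a quick gel, then pool them into one lot.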